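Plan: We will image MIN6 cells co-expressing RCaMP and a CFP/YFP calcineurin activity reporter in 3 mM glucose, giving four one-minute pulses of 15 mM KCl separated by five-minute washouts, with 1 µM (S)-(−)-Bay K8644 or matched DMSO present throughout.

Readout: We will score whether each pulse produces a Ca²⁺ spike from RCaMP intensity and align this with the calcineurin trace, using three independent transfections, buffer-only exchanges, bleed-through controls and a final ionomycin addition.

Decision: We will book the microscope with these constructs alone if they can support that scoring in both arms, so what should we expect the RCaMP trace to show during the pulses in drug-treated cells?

The (S)-(−) enantiomer of Bay K8644 is the L-type channel agonist, and it prolongs openings and shifts activation toward more negative voltages. It still needs some depolarization to act. In 3 mM glucose, open ATP-sensitive potassium channels should keep most of our MIN6 cells near rest, so we do not expect a sustained calcium plateau from the drug alone. The mild depolarization from 15 mM KCl is where it should boost entry most.

Once KCl washes out, the channels should close even with drug present. The extra calcium will be pumped out or taken into the ER and mitochondria, whose slower release could add a tail, but five minutes should allow a return close to baseline. Some will bind the calmodulin in RCaMP, though buffering by the sensor is more likely to round off a minute-long response than hide it. The calcineurin reporter must be rephosphorylated to reset, so it may climb in steps while calcium rises and falls.

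Larger peaks could approach RCaMP saturation, which the final ionomycin addition will help us recognize. Even a clipped peak still counts as a response, provided the signal falls between pulses. Our buffer exchanges cover flow and focus artifacts, and the bleed-through controls cover YFP appearing in the red channel. False brightening under blue light is mainly a problem for mApple-based sensors such as R-GECO, so it is unlikely with the original mRuby-based RCaMP.

The drug itself could stick to tubing or be degraded by the violet light used to excite CFP, since it is a hydrophobic, light-sensitive dihydropyridine. However, every exchange brings in fresh drug, and we illuminate only a small part of the bath. Partial loss would most likely move the response toward the DMSO pattern, leaving it readable.

We should therefore expect four distinct RCaMP rises in drug-treated cells, one per pulse, probably taller and somewhat longer than with DMSO. Some cells may show a raised baseline or occasional extra spikes, and some controls may respond weakly. We are fairly confident of the pattern, though less sure how large the enhancement will be. These constructs should support scoring in both arms, so we can book the microscope as planned.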